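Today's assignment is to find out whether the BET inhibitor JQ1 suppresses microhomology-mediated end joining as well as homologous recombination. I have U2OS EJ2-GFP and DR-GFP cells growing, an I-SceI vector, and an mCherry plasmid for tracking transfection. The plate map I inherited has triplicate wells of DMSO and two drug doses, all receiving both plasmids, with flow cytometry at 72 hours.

Every well on this map gets nuclease, so I could never tell whether JQ1 produces GFP unaided. BET inhibition can do that in EJ2-GFP cells, making a suppressed pathway look spared. I have no evidence that it happens with this drug and line, so I need to look.

I will duplicate both plates with empty vector replacing I-SceI, keeping the doses and the 72 hours. If those wells match across treatments, the original analysis stands. If JQ1 adds a meaningful fraction of the induced signal, that comparison is confounded, and dividing by mCherry will not rescue it.

My fallback is to transfect linearized, non-replicating repair substrates after two hours in drug, with intact versions in sister wells for every condition. At 24 hours I will confirm unchanged cell cycle profiles and multiply reporter-positive cells by their mean intensity, then divide by the equivalent marker product. The cut value as a percentage of the intact value gives repair.

Polymerase theta knockdown should remove most of the microhomology signal. A drop with JQ1 would then support inhibition, though this format has a shorter exposure and lacks native chromatin.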